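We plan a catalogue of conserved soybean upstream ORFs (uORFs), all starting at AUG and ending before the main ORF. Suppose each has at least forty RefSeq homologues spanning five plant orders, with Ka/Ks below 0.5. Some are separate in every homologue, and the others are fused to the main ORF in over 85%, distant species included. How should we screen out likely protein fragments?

The obvious method is to reject everything with widespread fusions. Before using a blanket exclusion, ask whether unusual true cases overlap with what it removes. They can in this field: a regulator whose gene also makes fused splice variants may be joined in about a quarter of homologous transcripts, and would be thrown out with the fragments.

That problem concerns candidates with a minority of fusions, and you have none. Your fused group exceeds 85%, whereas known plant regulatory families fall below 30%. A calibrated threshold and the simple rule would divide your list identically.

So use the simple rule. Set aside the widely fused group as probable N-terminal segments, and catalogue the always-separate group as conserved candidates.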